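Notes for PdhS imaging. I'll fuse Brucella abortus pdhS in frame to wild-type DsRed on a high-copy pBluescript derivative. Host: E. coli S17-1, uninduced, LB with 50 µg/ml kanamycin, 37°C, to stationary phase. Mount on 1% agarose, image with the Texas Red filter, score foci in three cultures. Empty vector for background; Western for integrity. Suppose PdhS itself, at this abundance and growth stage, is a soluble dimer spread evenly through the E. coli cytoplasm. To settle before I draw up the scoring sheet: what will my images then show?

Let's start with what localization by fluorescent fusion relies on. It works with tags such as monomeric GFP or mCherry because they mature reasonably quickly and add little self-association. Wild-type DsRed matures slowly, is an obligate tetramer and tends to aggregate even on its own.

So could the label make the foci? If we draw one DsRed tetramer, it carries four PdhS chains, each looking for a partner. Some may pair within that tetramer, but others can pair with chains on neighbouring tetramers, which recruit still more. We now have a cross-linked network built from a perfectly soluble dimer. To escape this, we would need very low abundance or almost entirely internal pairing. Neither is a good bet, since leaky expression from a high-copy plasmid can supply plenty of protein by stationary phase. The nucleoid then excludes large assemblies, leaving them at the poles.

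Could slow maturation leave us with nothing to see? DsRed takes roughly half a day or more to develop much of its colour, so young cultures may be dim. An aerated overnight culture should have enough mature protein to detect, especially if it is concentrated into spots.

Our controls would miss the clustering. The empty vector only measures background, the Western can show intact fusion whether it is clustered or dispersed, and all three cultures would reproduce the artefact. Even diffuse DsRed alone would not clear the fusion, because it lacks the PdhS bridges.

We should therefore expect bright, mostly polar foci in many cells, often one or two over a weaker cytoplasmic signal, even though PdhS itself is evenly distributed. Before drawing up the scoring sheet, let's rebuild the fusion with a strongly monomeric tag such as mScarlet-I, compare it at matched abundance, and check by fractionation that untagged PdhS is soluble.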